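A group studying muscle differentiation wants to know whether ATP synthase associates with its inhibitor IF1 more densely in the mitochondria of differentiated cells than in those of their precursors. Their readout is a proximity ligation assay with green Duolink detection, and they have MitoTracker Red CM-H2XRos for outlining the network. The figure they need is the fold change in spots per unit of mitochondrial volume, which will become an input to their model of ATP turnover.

Take spot counts from coverslips without MitoTracker, and obtain location and mitochondrial content from parallel coverslips. The reason follows from how a count arises.

Let M be mitochondrial content per cell and D the density of spots the assay yields without dye. The undyed count is N = DM. Loading this dye before fixation can remove a fraction L of the spots, giving S = DM(1 − L).

If the same stained cells supply count and content, the fold change between differentiated cells (2) and precursors (1) is

(S₂/M₂)/(S₁/M₁) = (D₂/D₁) × (1 − L₂)/(1 − L₁).

This equals the desired ratio only when the losses match. They may not, because dye uptake depends on membrane potential, which can change with differentiation. Evidence for the loss is sparse and supplies no value for L. Omitting the dye makes L zero, which leads to this procedure.

1. Seed counting and localization coverslips for both states in each independent experiment.
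2. Leave the counting set undyed, including controls lacking primary antibody and, ideally, one target. Load the living localization set at 500 nM for 30 minutes.
3. Fix in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Run both sets together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, and mount with DAPI.
4. Obtain N as spots divided by nuclei in maximum projections of full-depth undyed stacks, with a shared threshold based on the controls.
5. Verify location in single planes of the stained set, as projections can produce false overlap.
6. Obtain M from stained mitochondrial volume, expressed per nucleus like N. If potential differs, use immunofluorescence area on additional coverslips as the content measure for both states.
7. Give the model (N₂/M₂)/(N₁/M₁), calculated from the means, and report N as well.

To test the loss directly, calculate L = 1 − S/N for each state using identical imaging. Comparing a single plane with a projection would itself mimic a loss.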